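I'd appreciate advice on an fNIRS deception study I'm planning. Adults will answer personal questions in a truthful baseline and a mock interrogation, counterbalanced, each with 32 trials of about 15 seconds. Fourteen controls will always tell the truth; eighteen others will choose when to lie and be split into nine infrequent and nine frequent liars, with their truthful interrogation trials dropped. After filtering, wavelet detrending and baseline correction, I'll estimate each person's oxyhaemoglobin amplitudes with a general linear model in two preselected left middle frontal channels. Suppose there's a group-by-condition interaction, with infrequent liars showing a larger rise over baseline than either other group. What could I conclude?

Dropping truthful trials makes precision unequal. An infrequent liar contributing eight trials would have roughly twice the measurement error of a control contributing 32. However, linear model amplitudes, unlike selected peaks, are not biased upwards by random noise. Extreme trials would need to be very large, or push the same way in several people, to generate the interaction. Noise is therefore an unlikely explanation if the rise is shared across participants and the analysis allows unequal variances. Dropped trials should retain their own regressor so that their haemodynamic tails do not contaminate adjacent estimates.

The other issue is what baseline subtraction cancels. It removes responses common to both conditions, while the controls account for interrogation itself. It does not cancel the choice of when to lie. Infrequent liars may reserve lies for sensitive questions, and their lies more often involve switching from a run of truthful answers. These demands could contribute appreciably to middle frontal activity, so they limit the explanation of a difference without making the difference spurious. Comparing lies with the same person's truthful interrogation trials, accounting for question and switching, would help separate them.

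The supported conclusion would be that people who chose to lie infrequently showed a larger left middle frontal oxyhaemoglobin increase during their lies, relative to baseline, than frequent liars did when lying or controls did when answering truthfully. This is consistent with occasional lying requiring more executive control. Because the groups are self-selected, it would not establish that practice makes lying easier, or that the signal is specific to deception.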